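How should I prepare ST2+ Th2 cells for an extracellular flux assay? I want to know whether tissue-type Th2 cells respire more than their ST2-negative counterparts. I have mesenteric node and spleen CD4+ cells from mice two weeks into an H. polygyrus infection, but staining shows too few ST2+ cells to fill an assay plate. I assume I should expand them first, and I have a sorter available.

Most people would reach for anti-CD3/CD28 and a Th2 cocktail, perhaps adding IL-33. That grows GATA3+ cells, but your respiration readings would come mostly from ST2-negative ones. Cells primed by the worm acquire tissue features from cytokines alone, and the activating antibodies reduce both the share and the count of ST2+ cells despite IL-33.

Instead, grow unselected CD4+ cells for five days with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL). Use uncoated 12-well plates holding 1.2 mL per well at 0.5 million cells/mL in complete RPMI with 10% FBS. IL-4 and anti-IFN-γ are dispensable. If numbers are tight, TSLP helps only when paired with IL-25 (25 ng/mL each), though less is known about the resulting cells.

Keep arginine at RPMI's normal level, about 1.1 mM. Withdrawing it, adding rapamycin or blocking polyamine synthesis during culture impairs development and changes which cells you measure.

The culture will still be mixed, so sort ST2+ and ST2-negative Th2 cells before the assay. Surface TSLP receptor can stand in for GATA3 staining, which requires fixation.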